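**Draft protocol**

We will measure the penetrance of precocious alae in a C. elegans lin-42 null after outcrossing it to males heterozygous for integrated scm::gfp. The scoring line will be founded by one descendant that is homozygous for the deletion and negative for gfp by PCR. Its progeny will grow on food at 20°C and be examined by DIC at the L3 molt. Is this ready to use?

**Comments**

The reporter in the pedigree caught my eye, since a tool for viewing a tissue can also alter its development. In lin-42 nulls, scm::gfp leaves very few animals with precocious alae, possibly because the repeated promoters compete for a regulatory factor. A line carrying it would badly understate the mutation's effect.

That problem concerns animals that have the array, however. Your founder lacks it, so her self-progeny will too, and DIC requires no label. You are already measuring the unmarked mutant, and can proceed.

1. Hatch more than 400 eggs onto food at low density, allowing for about three quarters to arrest.
2. Pick growing animals at the L3 molt by vulval invagination.
3. Score about 100, and report the fractions with absent, partial and complete alae.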